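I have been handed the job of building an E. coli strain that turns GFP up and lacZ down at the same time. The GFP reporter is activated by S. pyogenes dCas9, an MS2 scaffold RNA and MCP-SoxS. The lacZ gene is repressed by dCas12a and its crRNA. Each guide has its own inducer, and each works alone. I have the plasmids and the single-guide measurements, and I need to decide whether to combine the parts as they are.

I will combine the parts unchanged, because each guide loads its own protein.

The case that would worry me is a plain sgRNA and an MS2 scaffold RNA drawing on one supply of dCas9. There the plain guide seems to capture the protein more effectively, and much of the activation can disappear even if that guide has no target. I would then put the MS2 scaffold on both guides and repress by binding downstream of the promoter. Reports of that interference are mixed, and the affinity difference is inferred, so it needs checking in any strain that fits the description.

Mine does not fit. My repressor is dCas12a, and its crRNA does not load into dCas9. Adding a hairpin to it would solve nothing.

That leaves the ordinary validation. I will grow cultures with neither inducer, each alone and both, then measure GFP and beta-galactosidase activity, normalised to cell density. I will also record growth, since two Cas proteins can burden the cells. If each effect holds with both inducers present, the strain is ready.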